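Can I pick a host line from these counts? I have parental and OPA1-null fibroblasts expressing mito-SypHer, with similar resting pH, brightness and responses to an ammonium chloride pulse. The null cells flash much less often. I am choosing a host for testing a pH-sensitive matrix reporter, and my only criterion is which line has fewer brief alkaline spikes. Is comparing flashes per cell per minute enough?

A hasty claim that the null cells depolarize less could be wrong, because losing OPA1 can remove the pH response while voltage drops continue. That problem arises when flashes stand in for electrical events. Your criterion is the alkaline spikes themselves, which SypHer measures directly, so your comparison is appropriate. Apply the same detection rule to both lines, divide counts by recording time, and choose the line with the lower rate. Reports vary among laboratories, so confirm that the ranking holds in a few independent cultures before committing.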